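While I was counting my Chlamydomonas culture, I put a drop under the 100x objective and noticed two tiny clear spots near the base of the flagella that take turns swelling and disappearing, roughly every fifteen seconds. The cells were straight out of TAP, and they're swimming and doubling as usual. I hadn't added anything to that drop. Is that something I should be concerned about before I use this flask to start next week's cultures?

No, those are the two contractile vacuoles, and they're doing exactly what they should. TAP is more dilute than the cytoplasm, so water continually enters the cell, and the vacuoles collect it and pump it out. They normally alternate, and a cycle of about fifteen seconds is typical.

With the cells swimming and doubling as usual, go ahead and start next week's cultures from that flask at your normal dilution.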